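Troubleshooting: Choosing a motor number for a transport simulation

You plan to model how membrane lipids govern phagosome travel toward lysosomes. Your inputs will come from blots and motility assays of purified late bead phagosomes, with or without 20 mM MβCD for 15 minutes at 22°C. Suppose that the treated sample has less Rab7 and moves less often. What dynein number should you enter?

**Likely cause:** Neither observation establishes motor loss. MβCD depletes Rab7 and flotillin by about half, whereas dynein stays bound in a more even spread. Scaling motors to Rab7 would wrongly halve them, and normalizing to Rab7 would wrongly double them.

**Check:** This behavior isn't seen consistently between labs. Blot matched numbers of your own mock and treated phagosomes, reading dynein and Rab7 separately.

**Action:** Lower the motor number if dynein itself falls. If only Rab7 falls, enter the measured dynein per phagosome, and assess clustering and activity as separate inputs.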